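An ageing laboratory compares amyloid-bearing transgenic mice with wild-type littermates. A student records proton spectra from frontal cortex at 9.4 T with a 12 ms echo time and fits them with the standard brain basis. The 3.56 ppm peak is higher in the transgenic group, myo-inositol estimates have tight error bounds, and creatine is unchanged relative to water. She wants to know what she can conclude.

1. What should she establish first when assigning this peak?

She should establish where the voxel lies, because the balance between myo-inositol and overlapping glycine varies by region. Hers is in frontal cortex. Forebrain contains little glycine, so the conventional short-echo assignment to myo-inositol applies.

2. When would the same observation call for a different reading?

It would do so in mouse lumbar cord grey matter, where glycine is plentiful and seems to account for most of the peak. Leaving glycine out of the basis there risks inflating myo-inositol and suggesting gliosis without good grounds. Her cortical voxel lacks that large glycine pool, so she has no cause to reassign the signal.

3. How should she finish the analysis and word the result?

She should apply her usual linewidth and fit criteria, then compare myo-inositol/creatine between genotypes. Stable creatine makes that ratio interpretable. She can report elevated cortical myo-inositol, compatible with glial activation, and use astrocyte and microglial stains if she wants to show the cellular change directly.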